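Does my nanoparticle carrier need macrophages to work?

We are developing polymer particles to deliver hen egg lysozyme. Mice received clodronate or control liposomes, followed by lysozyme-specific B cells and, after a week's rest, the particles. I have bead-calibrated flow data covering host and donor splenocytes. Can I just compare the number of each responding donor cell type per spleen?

Each of those numbers arises as the size of the B cell pool multiplied by the subset's frequency within it. Clodronate can shrink that pool well beyond a week, and a threefold shrinkage could make normally primed subsets all look threefold lower. Labs disagree on this loss, so plot your own B cell totals separately. If they dropped, judge the carrier by 100 × subset events ÷ total B cell events for each mouse. Confirm that donor frequencies match across treatments in recipients given no particles. A merely proportional decline does not show macrophage dependence.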